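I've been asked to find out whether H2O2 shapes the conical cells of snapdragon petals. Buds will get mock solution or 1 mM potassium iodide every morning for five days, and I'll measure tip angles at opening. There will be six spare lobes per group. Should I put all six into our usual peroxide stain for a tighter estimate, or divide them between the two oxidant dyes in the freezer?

My whole inference hangs on a reagent changing just one thing, although its target sits in a chain of reactions. If an adjoining step responds too, I'll get their combined effect under a single name, however precisely I measure it.

I remember that aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase its release, probably by also inhibiting related enzymes that consume it. Even the direction can't be read off the label.

Next to my target lies superoxide. If iodide disturbs it and that blunts the cones, I'd credit peroxide with too much, and six peroxide-stained lobes would never warn me.

Arabidopsis petals can in fact show increased superoxide staining after repeated iodide, for unknown reasons, so the treatment can change the mix of oxidants. Reports conflict, and I can only suspect it in snapdragon until I look.

I'll divide the material, then, halving each lobe. One half gets 10 µM CM-H2DCFDA for peroxide and the other 40 µM dihydroethidium for superoxide, both for 30 minutes, and I'll image away from the cut. I'll set the dihydroethidium gain on treated tissue to leave room for a rise. If its treated-to-mock ratio exceeds one, I'll report both signals and won't ascribe the tip angles solely to lost H2O2.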